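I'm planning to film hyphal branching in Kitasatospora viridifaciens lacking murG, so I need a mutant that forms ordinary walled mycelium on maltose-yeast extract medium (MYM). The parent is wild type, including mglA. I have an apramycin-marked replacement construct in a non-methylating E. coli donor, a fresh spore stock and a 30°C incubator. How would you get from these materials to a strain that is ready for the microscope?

The usual fear with actinomycetes is that they will destroy methylated incoming DNA, and your donor takes care of that.

The open choice is what the cells will be sitting on when they lose the gene. It's tempting to pick whatever best supports the form you eventually want. But making a wall mutant and maintaining it are separate tests, and a medium can pass the second while failing the first.

Since you want hyphae, you would probably choose MYM and avoid sucrose, which induces wall-deficient cells in this species. That choice is likely to leave you with no deletion, and with the false impression that MglA can't support growth by itself. In fact, murG mutants can be recovered on high-sucrose L-phase medium (LPMA), and then grow normally on MYM. This is an empirical finding with no established explanation.

Plate your conjugation on LPMA, which contains 20% sucrose, 25 mM magnesium chloride and 5% horse serum. If mating is poor there, mate on standard agar and move the cells to LPMA for selection. Try adding apramycin at 50 µg/mL, with nalidixic acid, after about 20 hours. Stay on LPMA until you have resistant colonies without the vector backbone, and check by sensitive PCR that murG is entirely gone.

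Then leave the sucrose promptly, because long exposure can select variants that multiply without walls. Streak the confirmed mutants on MYM, and check for hyphae before you film.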